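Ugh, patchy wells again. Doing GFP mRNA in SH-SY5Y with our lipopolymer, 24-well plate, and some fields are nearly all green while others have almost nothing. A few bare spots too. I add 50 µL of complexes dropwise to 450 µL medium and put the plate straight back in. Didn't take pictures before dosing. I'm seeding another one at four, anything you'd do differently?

My bet is uneven seeding plus complexes staying where they land.

1. At four, break up the clumps and seed from one suspension, remixing often. Aim for 60 to 70% confluence at dosing.
2. Slide the plate back and forth and side to side, without swirling, then leave it level for 15 minutes before incubating.
3. Photograph the wells before and after dosing.
4. Add complexes with the tip just above the medium and rock immediately, since SH-SY5Y lift easily.

Gaps before dosing mean seeding, gaps straight afterward mean pipetting, and gaps appearing overnight beside bright fields suggest local toxicity. If even monolayers still transfect patchily, premix the complexes into warm medium and swap that in gently down the wall. For persistent cell loss, halve the dose and coat with poly-D-lysine. If that fails, check particle size, since too little lipopolymer per RNA can give toxic aggregates that may settle onto cells. If they're micron-sized, try doubling the ratio.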